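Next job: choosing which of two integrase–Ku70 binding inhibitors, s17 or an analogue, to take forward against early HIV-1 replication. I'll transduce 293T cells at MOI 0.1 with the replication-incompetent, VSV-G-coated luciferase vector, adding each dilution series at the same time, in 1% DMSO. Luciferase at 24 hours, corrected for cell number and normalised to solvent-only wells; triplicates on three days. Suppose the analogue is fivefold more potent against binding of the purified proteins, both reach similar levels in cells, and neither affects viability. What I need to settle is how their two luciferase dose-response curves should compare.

The vector enters through VSV-G, reverse transcribes its genome and integrates, and it cannot spread. At MOI 0.1 most transduced cells carry one copy, so luciferase per cell is roughly proportional to the number of successful events. Integrase is thought to recruit Ku70 to help repair the gaps left by integration. Blocking that contact should lower the signal according to the fraction of complexes disrupted, and at similar cellular levels the more potent compound will disrupt a given fraction at a lower dose.

Could a block to VSV-G entry upset the comparison? The compounds go in with the vector, so they have the opportunity. However, they would need a second activity, such as neutralising endosomes, that is strong at the same doses that disrupt Ku70 binding. Nothing given points to that. Even then, they are close analogues facing the same coat, so a modest shared effect would narrow the gap without reversing the order. A reversal would need s17 to be a much better entry blocker than its analogue, and there is no reason to build that into the prediction.

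Both curves should therefore start near 100% of the solvent control and fall with dose, with the analogue's lying to the left. Its half-maximal concentration should be roughly one fifth that of s17, a shift of about 0.7 on a log10 axis. The factor need not be exact, because protein concentrations and competing partners differ between cells and the binding assay. Slopes and lower plateaus should be similar if both series reach saturation, and the plateau may sit above zero if some repair proceeds without the interaction.

I'll fit each day's curves separately and compare the three paired potency ratios, which should readily resolve a shift of this size. On these assumptions, the analogue is the one to take forward.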